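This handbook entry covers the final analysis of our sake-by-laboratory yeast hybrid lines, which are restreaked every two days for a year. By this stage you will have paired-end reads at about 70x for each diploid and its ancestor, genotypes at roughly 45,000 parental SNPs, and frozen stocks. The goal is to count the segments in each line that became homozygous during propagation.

These genotypes come from diploids, where a few adjacent SNPs can falsely appear homozygous despite unique mapping and indel realignment.

1. Count only runs of ten or more SNPs before merging, because shared read errors mostly create short runs.
2. Hold smaller runs out of totals unless independently confirmed, since depth alone cannot validate them.
3. Sequence one full tetrad from each of several lines. Haploid calls are more dependable, and true tracts show 4:0 segregation.
4. Reset the minimum to the smallest marker count at and above which spores contradict nothing, because ten may not suit our cross.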